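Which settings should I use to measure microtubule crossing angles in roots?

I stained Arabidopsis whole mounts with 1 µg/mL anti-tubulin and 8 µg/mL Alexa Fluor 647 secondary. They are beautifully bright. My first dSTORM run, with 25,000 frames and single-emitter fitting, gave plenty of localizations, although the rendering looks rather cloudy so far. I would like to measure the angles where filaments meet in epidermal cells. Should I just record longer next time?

Best answer: Stain fresh roots with roughly a hundredfold less secondary. Reaching past the wall lights up defocused dye, and at 8 µg/mL neighboring molecules probably flash together. Extra frames cure neither problem. Leave your primary alone and try 0.04 µg/mL secondary, bracketed by 0.02, 0.1 and 0.4. Keep whichever gives the best precision with unbroken microtubules. If you get separate flashes but dotted tracks, you have diluted too far or damaged the sample. This is thinly documented and hasn't worked uniformly across labs, so compare your slides side by side.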